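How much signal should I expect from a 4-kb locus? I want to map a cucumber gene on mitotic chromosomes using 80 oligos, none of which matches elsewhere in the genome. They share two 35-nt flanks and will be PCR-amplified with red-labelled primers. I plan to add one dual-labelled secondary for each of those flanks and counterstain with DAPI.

Best answer: Related genes are the usual concern, but your oligos have no other matches.

Look instead at using a two-stranded probe with only one strand's worth of detection. Once a duplex melts, either strand can bind the target, and each exposes attachment points that the other lacks. Supply partners for half of them and the rest contribute no light.

Your product has four such points, and you are filling two. Expect a weaker dot than you could have, averaging at most three dyes per strand rather than five. At this size you might miss it.

A target like yours is detectable with four dual-labelled secondaries: both flanks plus their reverse complements. Pairing in solution doesn't cancel the advantage, and you needn't isolate single strands. Order them as 33-mers in your primers' dye, premix at 10 µM, and denature 1 µL with 1 µL of probe in 20 µL of hybridization mix before an overnight incubation at 37°C.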